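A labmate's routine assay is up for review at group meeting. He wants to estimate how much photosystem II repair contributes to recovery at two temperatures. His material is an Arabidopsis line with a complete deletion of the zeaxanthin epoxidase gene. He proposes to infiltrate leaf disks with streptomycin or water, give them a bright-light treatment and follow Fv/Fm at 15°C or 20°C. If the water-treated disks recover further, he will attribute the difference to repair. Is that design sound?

The design is sound. The usual concern with this assay is that streptomycin slows the conversion of zeaxanthin back to violaxanthin in detached Arabidopsis, pea and tobacco leaves after moderate light stress, and largely stops it after severe stress. Drug-treated leaves then hold more zeaxanthin than their controls, which confounds a recovery difference that would otherwise be assigned to repair.

That problem needs a working epoxidase in the control leaves, and his line has none. Its leaves contain abundant zeaxanthin before the light comes on and keep it during recovery in either treatment. However streptomycin acts on epoxidation in normal leaves, there is no such reaction here for it to slow. The ordinary fluorescence comparison answers his question, and it runs as follows.

1. Cut disks from dark-adapted leaves of similar age, distributing each plant's disks across both treatments and both recovery temperatures.
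2. Infiltrate them with 3 mM streptomycin or water for one hour, and record the starting Fv/Fm.
3. Float the disks on water and expose them to 1,000 µmol photons m⁻² s⁻¹ for 30 minutes at 20°C.
4. Darken them for five minutes and measure Fv/Fm to establish where recovery begins.
5. Move them to 10–20 µmol photons m⁻² s⁻¹ at their assigned temperature. Read Fv/Fm at intervals over four hours, with five minutes of darkness before each reading.
6. For each treatment, calculate recovery as the final Fv/Fm minus the value at the end of exposure.
7. Subtract recovery in streptomycin from recovery in water for each plant at each temperature, and compare those differences using plants as the replicates.

He should run the assay as proposed and report the extra recovery in water as the contribution of photosystem II repair in this line at 15°C and at 20°C.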